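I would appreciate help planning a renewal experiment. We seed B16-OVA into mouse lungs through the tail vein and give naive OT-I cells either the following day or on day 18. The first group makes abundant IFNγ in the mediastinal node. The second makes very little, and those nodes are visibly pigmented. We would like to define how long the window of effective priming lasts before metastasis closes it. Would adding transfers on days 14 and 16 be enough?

Your only good response comes from T cells given one day after the tumor injection. Dying cells from that injection probably acted as an adjuvant, so the window may have little to do with metastasis. Expect small nodules to activate OT-I cells but generate few IFNγ producers within a week, while nodes are still clear. Days 14 and 16 would probably miss the change entirely.

1. Put your new transfer near day 7. Retain day 18 for invaded nodes, treat day 1 as a positive control, and add recipients without tumors. Match the delay before harvest across arms.

2. Run the same schedule with a stable OVA-expressing melanoma that does not enter nodes. With B16, a node that is clear at transfer may be colonized by harvest.

3. Replace inspection for pigment with quantitative PCR at both of those times, using companion mice. Express a tumor-specific transcript relative to a housekeeping gene, and define positivity against unchallenged nodes. Test detection with spikes of 1 to 1,000 tumor cells; around ten per million is realistic. Back this up by culturing nodes for outgrowth.

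4. Harvest some recipients 24 hours after transfer for CD69, which is short-lived. Harvest the others at five days, restimulate with peptide for five hours, and stain for intracellular IFNγ.

5. Label donor cells with a division dye, and assay IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude a different effector program.

Blame antigen shortage only if CD69 fails to rise. Activated, dividing cells lacking these cytokines indicate incomplete differentiation. If you find them in persistently negative nodes with the stable line, metastasis and tumor expansion are both dispensable.

Results elsewhere are mixed, and the supporting work is small, so confirm this before building the renewal around it. Leave room for either poor dendritic cell activation or draining suppressive factors as the cause.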